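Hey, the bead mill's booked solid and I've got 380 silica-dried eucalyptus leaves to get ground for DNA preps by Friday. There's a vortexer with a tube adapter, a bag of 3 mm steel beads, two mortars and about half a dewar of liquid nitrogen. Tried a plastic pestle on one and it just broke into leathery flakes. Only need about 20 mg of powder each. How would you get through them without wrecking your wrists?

I'd use the vortexer and steel beads, but get the leaves properly brittle first. Leathery flakes suggest some remaining moisture, so give them a night with plenty of fresh silica in a sealed box. They should snap when bent.

Snip about 20 mg into 2 to 3 mm pieces, skipping the midrib, and put it in a sturdy 2 ml round-bottomed tube with two or three beads. Beads tend to wedge in conical 1.5 ml tubes. Grind dry at full speed for five minutes, check, and continue to 10 or 15 if needed. Try six leaves first and extract a couple before committing the lot. With a 12-place adapter, ten-minute runs come to a little over five hours, and you can load the next batch while one shakes. Weigh a few and match the rest by eye. Count your beads too, as you'll need 760 to 1,140, or will have to wash, briefly bleach, rinse and dry them between batches.

If flakes persist, chill the loaded tubes in nitrogen and vortex in 20 to 30 second bursts, refreezing between them. Use cryogenic-rated tubes, keep the caps above the liquid and never close one with nitrogen inside, as it can burst. Wear a face shield and cold gloves, and work with good ventilation. Let tubes warm before opening so the powder stays dry. Half a dewar may not cover everything, so keep it for the tough ones, and save the mortars for the last few, with a pinch of clean quartz sand.

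If the trial is hopeless even frozen, ask for an early or evening slot on the mill, or borrow one next door. With tubes already loaded, 380 samples is only eight short runs on a 48-place machine, or about an hour.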